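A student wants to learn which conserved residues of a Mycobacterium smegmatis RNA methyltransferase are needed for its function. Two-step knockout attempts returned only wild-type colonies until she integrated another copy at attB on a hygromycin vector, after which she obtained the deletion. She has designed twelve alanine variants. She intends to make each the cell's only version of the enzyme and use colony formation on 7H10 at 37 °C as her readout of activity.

**Question 1. What must be true for colony formation to report activity, and has she shown it?**

Cells with no enzyme must fail to form colonies. She has shown only that she could not isolate them by allelic exchange, where they must also arise, compete with wild-type siblings and survive sucrose. If the null is viable, even a completely inactive variant can give colonies, and she would wrongly conclude that catalytic residues do not matter. There is no good estimate of how often this happens, so she must check her own gene.

**Question 2. Which experiment should precede the variants?**

She should try exchanging the integrated gene for nothing. After confirming that attB holds the only intact copy, she transforms the deleted strain with an empty attB vector conferring kanamycin resistance. Alongside it, she transforms an equal quantity of that vector bearing the wild-type gene. She plates both on 7H10 at 37 °C with kanamycin as the sole antibiotic and incubates well beyond the usual time. She then patches onto hygromycin and sets aside resistant clones, which probably kept the old copy. PCR and Southern blotting must show that candidate nulls have no intact gene anywhere. Finally, she calculates verified exchanges per microgram for each vector.

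**Question 3. How does the outcome change her project?**

If only the wild-type construct exchanges, the gene is very likely required under these conditions and her readout is meaningful. Regulated depletion can back this up.

If the empty vector exchanges about equally well, she needs another readout, such as RNA methylation. She can passage the null without antibiotic, screen for vector loss, measure the unmarked strain's growth and complement any defect. That strain can then host her variants.

If nulls are very scarce, she should sequence them for suppressors. If neither construct exchanges, she has no answer and should test the growth requirement by depletion.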